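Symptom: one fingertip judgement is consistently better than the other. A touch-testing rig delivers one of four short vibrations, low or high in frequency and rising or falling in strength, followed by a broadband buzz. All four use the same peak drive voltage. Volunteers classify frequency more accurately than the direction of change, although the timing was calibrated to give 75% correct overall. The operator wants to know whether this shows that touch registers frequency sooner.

Vibrations driven equally need not be equally detectable under a masker. If the low-frequency pair is lost more often, feeling only the buzz becomes evidence for "low". It says nothing about rising or falling, so frequency gains an advantage that overall calibration cannot expose.

To diagnose this, ask only whether a vibration preceded the buzz, omitting the target on half the trials. Interleave all four targets over onset gaps ranging from chance to ceiling. Using the common target-free trials, obtain d′ = z(hit rate) − z(false-alarm rate) for each volunteer, target and gap, and bootstrap the uncertainty. Look at the middle gaps for weak targets that share a response.

To correct it, set each target's amplitude separately, or change the buzz, and repeat until detection is similar. Rerun both classifications with those amplitudes and shared gaps that avoid floor and ceiling.

This fix is borrowed from vision, where the evidence is limited. Verify it with a detection block and errors listed by target. A surviving difference may still reflect the different features that each judgement requires.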